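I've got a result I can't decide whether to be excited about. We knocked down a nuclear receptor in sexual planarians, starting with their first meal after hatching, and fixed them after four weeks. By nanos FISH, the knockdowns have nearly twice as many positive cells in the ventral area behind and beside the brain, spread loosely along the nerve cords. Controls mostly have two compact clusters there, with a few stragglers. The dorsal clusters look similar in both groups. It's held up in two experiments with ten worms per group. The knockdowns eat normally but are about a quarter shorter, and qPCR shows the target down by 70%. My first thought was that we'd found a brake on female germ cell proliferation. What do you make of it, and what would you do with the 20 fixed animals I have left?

It's worth pursuing, but my best bet is delayed or failed ovary assembly. Smaller worms may retain an immature, scattered pattern, and compact clusters are easily undercounted. The extras also may not be germ cells. In newly hatched S. mediterranea, many nanos cells there lack piwi-1 and are probably somatic, though that may not hold at four weeks. Extra proliferation comes last, since it should mainly enlarge the clusters.

First recount your stacks blind, by nucleus, and plot number and spread against body length. Then split the 20, including controls in each half:

- Stain half for nanos, piwi-1 and an ovarian support marker such as foxL. Check that the excess holds for nanos/piwi-1 double positives. Missing or scattered support cells would suggest a niche problem.
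- Stain half for nanos, piwi-1 and phospho-histone H3. A higher mitotic fraction among double positives would support your brake, though mitoses may be too rare to judge.

Next round, add younger, size-matched controls and grow some knockdowns longer. If those controls look the same and the knockdowns eventually form clusters, it's delay.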